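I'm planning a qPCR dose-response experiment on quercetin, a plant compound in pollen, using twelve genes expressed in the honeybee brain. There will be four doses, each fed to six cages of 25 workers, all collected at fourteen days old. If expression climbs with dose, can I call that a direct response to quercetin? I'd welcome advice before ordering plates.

A quickly fitted curve could credit quercetin with a difference in which bees you happened to pick. Same-age caged workers sort into nurse-like and forager-like states by day 8, dark incubator or not. Across the brain transcriptome, those states differ in some ten times as many genes as gut microbiota treatments, and qPCR measures the same RNA. Extra forager-like bees at one dose could create or flatten a slope.

Take bees at random from all 24 cages. Record weights, score hypopharyngeal glands blind, and bank brains and carcasses at −80°C. Give each gutted thorax and abdomen a ten-minute hexane soak, concentrate to roughly 100 µL, and analyze the hydrocarbons by gas chromatography–mass spectrometry. Include nurses and returning pollen foragers from your hives, and apply Ward clustering to Euclidean distances between relative peak areas.

If your bees join both references, try picking brains in equal state proportions at every dose. That may not improve the comparison, and it discards any response that comes from quercetin shifting state. Pilot it on the lowest and highest doses first.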